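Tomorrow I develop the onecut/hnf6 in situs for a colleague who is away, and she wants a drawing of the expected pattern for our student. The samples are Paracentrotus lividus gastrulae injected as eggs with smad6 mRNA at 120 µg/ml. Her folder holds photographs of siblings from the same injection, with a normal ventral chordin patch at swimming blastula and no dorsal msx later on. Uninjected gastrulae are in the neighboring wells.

The natural drawing is the BMP knockdown pattern. That would mislead if there were enough Smad6 to shut down the Nodal response too, as happens above about 220 µg/ml in this species. In that case chordin would vanish and the ventral ectoderm would also take on ciliary band identity.

Her embryos received 120 µg/ml, comfortably within the selective range, and their siblings kept chordin. Since that direct Nodal target was scored at the right stage and from the same injection, it already accounts for her mRNA quality and injection volume. With Nodal working, the loss of msx points to BMP inhibition. I have no reason to ask for more injections.

I will draw a control with a narrow onecut/hnf6 band bordering the ventral ectoderm. Next to it goes an injected embryo with staining extending from that band over the dorsal side, leaving the ventral field clear, just as in a BMP2/4 morphant. Tomorrow we will develop both sets for the same length of time and score them against the drawing.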